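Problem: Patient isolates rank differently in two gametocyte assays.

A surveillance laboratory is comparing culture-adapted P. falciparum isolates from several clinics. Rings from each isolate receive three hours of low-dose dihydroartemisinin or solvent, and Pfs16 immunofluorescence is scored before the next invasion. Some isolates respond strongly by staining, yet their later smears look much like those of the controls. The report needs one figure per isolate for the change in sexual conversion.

Recalculate every isolate's response from unmistakable gametocytes on day-4 Giemsa smears. Count D-shaped and elongated cells, leaving out doubtful round ones. In the cycle of exposure, dihydroartemisinin can make more parasites stain for Pfs16 without detectably more developing sexually, so staining alone may create an apparent responder. How much this varies among isolates is unknown, and the underlying evidence is sparse.

1. If suitable slides are missing, repeat the pulse on day 0 and block multiplication with N-acetylglucosamine after washout.
2. Record day-1 parasitaemia separately for every treated and solvent culture, before rupture.
3. Divide day-4 gametocytaemia by that parasitaemia and multiply by 100.
4. Report each isolate's treated-to-solvent ratio, with the gametocytaemias beside it.

Before accepting a flat response, examine later smears from both arms for delayed gametocytes, and confirm in an unblocked culture that most parasites survive the dose. Late counts can also miss gametocytes that the drug killed. Where staining is the only measure that rises, enter the isolate as showing increased marker positivity without demonstrated conversion.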